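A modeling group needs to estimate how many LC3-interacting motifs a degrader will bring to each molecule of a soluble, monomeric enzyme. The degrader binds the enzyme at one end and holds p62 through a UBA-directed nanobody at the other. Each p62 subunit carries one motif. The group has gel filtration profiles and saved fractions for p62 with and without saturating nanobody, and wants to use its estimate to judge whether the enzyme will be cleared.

A target recruiting m particles of n subunits gains roughly m × n motifs. Here m is one, so everything depends on n. Taking n from unbound p62 can greatly overestimate it, because UBA binding can disrupt oligomers despite intact PB1 domains. Smaller particles enter more pores and elute later. Therefore, run assembly-defective K7A/D69A p62 and compare the nanobody-bound profile. Full-length p62 near that marker implies small n, though not necessarily one. Clearance may then require large m, meaning densely clustered cargo. Only one nanobody underpins this, so test the enzyme's clearance directly.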